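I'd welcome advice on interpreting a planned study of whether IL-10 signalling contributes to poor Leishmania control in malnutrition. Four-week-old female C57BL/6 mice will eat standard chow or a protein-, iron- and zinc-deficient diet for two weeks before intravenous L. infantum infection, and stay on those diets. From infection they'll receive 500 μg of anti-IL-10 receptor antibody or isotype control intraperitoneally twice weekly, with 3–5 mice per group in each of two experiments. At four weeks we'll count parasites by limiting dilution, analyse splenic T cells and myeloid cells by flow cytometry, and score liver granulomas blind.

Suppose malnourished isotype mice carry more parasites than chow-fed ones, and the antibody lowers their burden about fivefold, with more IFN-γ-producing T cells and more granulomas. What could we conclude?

If this result proved misleading despite sound isotype controls, one hidden cause could be the general inflammation produced by four weeks of body-wide receptor blockade. Colitis or systemic cytokine release might alter feeding and macrophage activity. To overturn the interpretation, however, such illness would have to remove about 80% of parasites independently of protective immunity. Blockade alone usually causes little intestinal disease in wild-type C57BL/6 mice without a predisposing flora, and worse nutrition should hinder control. More IFN-γ-producing T cells and granulomas are also precisely what releasing anti-Leishmania immunity should produce. Broader macrophage activation would itself be part of losing IL-10 restraint, so an unrelated side effect is an unlikely explanation.

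A second error could enter at interpretation. IL-10 also restrains parasite clearance in well-nourished mice, so benefit in malnourished animals need not mean that the diet increased its influence. This limits the claim about how malnutrition acts, but leaves the benefit intact. The antibody-treated chow group supplies the relevant comparison: a larger fold reduction on the deficient diet would suggest extra dependence on IL-10, whereas a similar reduction would indicate a brake shared by both diets.

The supported conclusion is that IL-10 signalling contributes to poor parasite control in malnourished mice, and that these animals retain protective capacity which blockade can release, probably through IFN-γ-driven macrophage activation and granuloma formation. Whether IL-10 explains the gap between diets depends on the diet-by-antibody interaction in log parasite burden, which the fivefold fall alone does not establish.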